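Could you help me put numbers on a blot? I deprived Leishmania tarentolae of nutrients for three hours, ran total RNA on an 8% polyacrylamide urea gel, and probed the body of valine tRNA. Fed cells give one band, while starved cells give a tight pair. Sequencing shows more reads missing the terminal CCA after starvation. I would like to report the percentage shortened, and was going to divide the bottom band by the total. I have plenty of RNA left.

Identify the band that still ends in CCA before dividing anything. Deacylate your RNA, ligate an adapter using a splint that requires the complete tail, and blot it beside a no-ligase control. The band that shifts away is intact.

Shorter tRNA need not run faster. Tailless threonine tRNA from starved Trypanosoma brucei runs above the intact form on such gels, so your calculation could give the intact percentage instead. Your tRNA's direction needs testing. Once ligation, sequencing and a refeeding time course agree, report trimmed/(trimmed + intact) from the unligated lane.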